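A bacteriologist would naturally assume that formaldehyde spoils antibody staining of a capsule rich in amino groups, since it reacts with them. Yet I read that polyclonal binding can survive, and that loose capsules can even stain better, probably because they become crosslinked in place.

RNA biochemists similarly expect the detergent Empigen to strip indirectly bound proteins from RNA. But the exon junction complex clamps shut around the strand, so even its indirectly attached subunit still retrieves RNA. The chemistries differ, but both fields underrate what survives.

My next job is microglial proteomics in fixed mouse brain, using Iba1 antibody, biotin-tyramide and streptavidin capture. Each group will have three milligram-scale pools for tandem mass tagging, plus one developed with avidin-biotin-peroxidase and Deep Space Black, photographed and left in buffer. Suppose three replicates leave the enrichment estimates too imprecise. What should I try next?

I'd be writing off treated material too. Staining is my formaldehyde or Empigen, and covalent biotin is my durable handle. Cutting more brains straight away would overlook a replicate already labelled.

Sections stained this way still work for capture and quantification after hot SDS, which probably unfolds the avidin. I'll use them, preferably from the first run. Every pool gets separate sonication in buffered 4% SDS with 1% deoxycholate, an hour at 99 °C, capture at 2% SDS and its own channel. They remain technical replicates. Before trusting the narrower intervals, I'll check that stained-to-unstained log ratios look like those between unstained pools.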